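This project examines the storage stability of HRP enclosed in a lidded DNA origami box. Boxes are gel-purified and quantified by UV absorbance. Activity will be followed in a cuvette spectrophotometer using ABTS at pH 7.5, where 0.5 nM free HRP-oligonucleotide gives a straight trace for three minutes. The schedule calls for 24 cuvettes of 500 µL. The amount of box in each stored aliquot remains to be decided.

Aliquot size will follow from a day-zero activity measurement, because copying the free concentration could give traces too steep or too flat to fit. Well-loaded closed cages can turn over ABTS nine to ten times faster than free HRP at this pH. Open tubes at pH 5 can instead be fivefold slower per origami with oPD, and worse with TMB. These mixed findings are unexplained, so neither predicts our box.

Independent loadings will be assayed at 0.05, 0.15, 0.5, 2.5, 5, 10 and 20 nM. The comparator will be 0.5 nM conjugate with non-capturing empty boxes in an identical reaction mixture. Boxes without capture strands, exposed to enzyme and gel-purified, will reveal carryover.

Using blank-corrected initial slopes, we will compute r as the rate per mole of box over the rate per mole of conjugate. This already accounts for unfilled boxes. Each cuvette will receive 0.5 / r nM, once a three-minute trace confirms that dose. The schedule then consumes 6 / r pmol. Pilots and repeats will be added before dividing by gel recovery.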